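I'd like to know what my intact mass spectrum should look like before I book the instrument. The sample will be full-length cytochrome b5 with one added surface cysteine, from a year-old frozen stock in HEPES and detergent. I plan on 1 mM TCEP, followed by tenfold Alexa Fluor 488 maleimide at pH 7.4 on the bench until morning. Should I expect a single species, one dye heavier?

I wouldn't count on it, because you are leaving a molecule with many reactive groups in excess reagent for a long time. Slow reactions then accumulate, the intended form loses ground, and its relatives multiply. Peptides suffer this way when trace aldehyde in an amine base adds to their amino termini, producing heavier species that are easily misidentified.

In your tube, maleimide will work its way onto lysines and the amino terminus, so expect a mixture with differing numbers of dyes. Even a peak with exactly one could be mislabeled protein, since intact mass gives a count without a location. A successful binding assay wouldn't settle it, because lysine-labeled b5 responds too.

Your stock may also be largely disulfide dimer. TCEP can fail on b5 dimers, although the evidence is slim and the cause unknown. Compare untreated and reduced aliquots on a nonreducing gel, beginning with 10 mM DTT for 30 minutes, and keep TCEP only if it also gives monomer. Desalt thoroughly, since DTT consumes maleimide, then label promptly with fivefold dye for two hours. Use your booking for a tryptic digest, searching cysteine, lysine and the amino terminus for +698.099 and +716.110 Da. Only the cysteine should be modified.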